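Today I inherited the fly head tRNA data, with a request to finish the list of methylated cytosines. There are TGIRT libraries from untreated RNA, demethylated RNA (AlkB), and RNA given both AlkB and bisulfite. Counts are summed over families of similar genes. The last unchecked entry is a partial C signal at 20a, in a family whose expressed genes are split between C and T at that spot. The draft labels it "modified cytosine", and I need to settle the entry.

I cannot yet say this is cytosine at all. TGIRT often turns a modified U here, probably acp3U, into a C call, and AlkB leaves that modification intact. The T genes could be supplying the whole signal, so scaling up for dilution could inflate an error. I will sort reads by gene using other distinguishing positions, never 20a itself. Then I will check whether T-gene reads show C without bisulfite, and whether C-gene reads keep C with it. If only the former holds, I will drop the call and write "likely misincorporation at modified uridine".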